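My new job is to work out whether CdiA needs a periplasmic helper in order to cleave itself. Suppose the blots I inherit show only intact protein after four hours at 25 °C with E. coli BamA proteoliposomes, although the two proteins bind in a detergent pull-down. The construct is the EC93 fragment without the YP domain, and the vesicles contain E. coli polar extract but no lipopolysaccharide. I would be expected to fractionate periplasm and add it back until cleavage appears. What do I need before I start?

I first need evidence that anything is missing, and those blots would not supply it. This fragment can stay uncleaved with BamA in polar extract yet cleave efficiently with BamA in DMPC (14:0 phosphatidylcholine), with no helper added. I could spend months fractionating just because we borrowed a lipid from barrel-folding assays. The pull-down tells me that the proteins bind, but says nothing about whether these vesicles support cleavage.

So I will reconstitute the same BamA in DMPC and make empty liposomes beside it. I will incubate 1 µM fragment with about 2.5 µM BamA for four hours at a steady 25 °C, then blot. I expect over 70% cleavage, compared with roughly 10% in the empty vesicles. The receptor-binding mutant W1519A should drop to that background.

Such a result would not explain the failure in extract, which remains an open question. It would answer the question I was given for this system, though. If I see it, I will report that cleavage in DMPC needs no periplasmic helper and shelve the fractionation.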